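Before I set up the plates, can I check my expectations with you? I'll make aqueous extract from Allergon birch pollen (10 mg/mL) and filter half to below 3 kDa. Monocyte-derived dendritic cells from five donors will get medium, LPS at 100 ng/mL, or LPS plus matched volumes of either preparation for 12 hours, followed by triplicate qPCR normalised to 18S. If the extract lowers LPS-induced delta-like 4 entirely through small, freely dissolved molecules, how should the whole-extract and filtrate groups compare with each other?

Let's start with what the qPCR sees, which is delta-like 4 mRNA relative to 18S in cells responding to whatever reaches the well. A small, freely dissolved molecule crosses a 3 kDa membrane along with the water, so its concentration in the filtrate is about the same as in the starting extract. Matched volumes therefore deliver matched doses, provided we don't dilute the filtrate or top it up.

Could filtration hide the activity? The membrane might adsorb some, but we would need a substantial loss to separate the groups clearly, and that is unlikely for freely dissolved material on a low-binding membrane. Prerinsing removes preservative that might add its own effect, and we should discard the residual rinse.

Could something else separate them? Whole extract keeps proteins and most of any pollen endotoxin, but that endotoxin should add little on top of 100 ng/mL LPS, and your premise already assigns the suppression to small molecules. Equal RNA input and steady 18S values will show that we aren't reading a change in the denominator. If small molecules did nothing, we would see the filtrate sitting with LPS alone while only whole extract lowered the signal, so the design can distinguish the alternatives.

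Under your assumption, we expect whole extract and filtrate to lower LPS-induced delta-like 4 by about the same amount. Both should sit below LPS alone, though not necessarily down at medium, with a filtrate-to-extract ratio near 1 within each donor, allowing for ordinary scatter.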